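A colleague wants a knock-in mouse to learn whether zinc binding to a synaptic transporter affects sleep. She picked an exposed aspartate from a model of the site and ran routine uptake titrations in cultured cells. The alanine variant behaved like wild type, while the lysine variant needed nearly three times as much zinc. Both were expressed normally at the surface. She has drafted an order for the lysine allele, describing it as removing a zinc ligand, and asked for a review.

Pause the order. Alanine also removes the carboxylate, yet inhibition persisted, which puts the proposed contact in question without ruling it out. Lysine's charge could produce this small shift from outside the site, and a modest cysteine effect would be equally inconclusive. A sleep phenotype could not be attributed to losing a ligand.

Reassess the model, screen other candidates and seek zinc-bound structural evidence. Prefer an allele that eliminates high-affinity inhibition while preserving expression and transport. Results elsewhere are inconsistent, so verify those properties in the mouse protein before breeding.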